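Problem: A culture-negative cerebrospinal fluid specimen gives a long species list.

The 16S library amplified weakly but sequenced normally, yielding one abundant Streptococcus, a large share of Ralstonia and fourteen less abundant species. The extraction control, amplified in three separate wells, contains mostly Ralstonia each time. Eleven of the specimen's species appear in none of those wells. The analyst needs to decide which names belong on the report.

Score each species against this specimen's own Ralstonia count, since Ralstonia consistently dominates the separately amplified controls. Report species above that count. Between one-fifth of it and the full count, report "likely present" only for species that no control contains. Omit everything under one-fifth.

The eleven names missing from the controls must pass this test too. Scarce reagent templates, averaging a copy or less per reaction, can reach the specimen's well and miss the others by chance.

If a low-load specimen has no consistent dominant contaminant, amplify it several times and keep only reproducible taxa unexplained by controls.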